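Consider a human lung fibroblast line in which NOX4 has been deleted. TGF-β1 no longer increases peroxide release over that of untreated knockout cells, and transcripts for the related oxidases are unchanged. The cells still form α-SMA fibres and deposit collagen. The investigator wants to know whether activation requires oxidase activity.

Declaring activation oxidase-independent would mistake a missing rise for missing peroxide. Knockouts can have elevated basal H₂O₂, supplied by NOX1, whose expression holds steady while its partner p22phox increases, possibly driving it. Compare absolute rates, H₂O₂ / (mg protein × hours), across both genotypes with and without stimulus. Immunoblot p22phox and the other partners, then transiently silence NOX1 in the knockout. Compensation is supported if both peroxide and marker induction fall. Reports are mixed, and NOX4 loss alone impairs many fibroblasts, so test each system directly.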